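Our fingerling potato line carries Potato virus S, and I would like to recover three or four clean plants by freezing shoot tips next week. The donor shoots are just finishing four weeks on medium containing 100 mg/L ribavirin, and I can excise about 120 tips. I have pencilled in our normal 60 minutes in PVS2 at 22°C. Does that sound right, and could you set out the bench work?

Yes, keep your 60 minutes. Exposure becomes a problem when freezing alone has to remove a stubborn virus such as this one. Ordinary times then probably spare infected cells near the meristem, and it is worth prolonging PVS2 until only about 3–5% of tips regrow. Your donors, however, will have had four weeks on ribavirin, which suppresses virus multiplication before the tips are cut. That pretreatment followed by an ordinary exposure is the preferred route, and a drastic extension would waste shoots.

1. Excise 1 mm apical tips when the ribavirin period ends, and keep an untreated infected culture as a positive control for testing.
2. Give the tips 24 hours in 0.3 M sucrose, followed by 16 hours in 0.7 M, to prepare them for dehydration.
3. Treat them with PVS2 for 60 minutes at 22°C.
4. Place them on foil and immerse them in liquid nitrogen for one hour.
5. Plunge the foil into 1.2 M sucrose prewarmed to 40°C, and let the tips stand for 20 minutes at room temperature.
6. Rest them overnight on 0.6 M sucrose. Transfer them to recovery medium and keep them dark for the first week.
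7. Count the tips that develop organized shoots, and label each as a separate line.
8. Assay every line by RT-qPCR after three months. Grow the negatives in the greenhouse for three more months and assay again, since a low residual infection can escape the first test.

For planning, expect roughly one to three tips in ten to regrow, with most of those plants clean. Even toward the low end, 120 tips should provide around eight clean plants, which covers your needs. Cultivars differ, so maintain the donor cultures until the second assay confirms your lines.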